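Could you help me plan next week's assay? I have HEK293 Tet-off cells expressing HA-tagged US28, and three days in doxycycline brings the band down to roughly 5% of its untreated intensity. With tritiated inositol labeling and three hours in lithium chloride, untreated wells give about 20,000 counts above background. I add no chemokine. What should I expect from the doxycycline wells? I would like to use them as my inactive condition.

These counts accumulate as US28 continuously drives Gq and phospholipase C while lithium blocks inositol recycling. A little receptor probably comes close to saturating that pathway, so expect very roughly 7,000 net counts, although proportional scaling predicts 1,000. Use receptor-null cells as your inactive condition.

My estimate uses S = R(1 + K)/(R + K), where S is remaining signal, R is remaining protein, and K, the expression giving half the plateau, is about 0.1. That value has limited support, so calibrate your clone.

1. Test zero and 1–1000 pg/ml doxycycline, adding doses where protein drops steeply.
2. Quantify R in parallel wells with lysate dilutions and multiple exposures.
3. Normalize counts to total incorporated label.
4. Take background from cells lacking US28, because even invisible leaky expression can signal.
5. Compute S = (treated − background)/(untreated − background), fit K, and inspect the lowest points.

Include a coupling-defective mutant to verify the residual signal's source, and a lithium time course to check for substrate depletion.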